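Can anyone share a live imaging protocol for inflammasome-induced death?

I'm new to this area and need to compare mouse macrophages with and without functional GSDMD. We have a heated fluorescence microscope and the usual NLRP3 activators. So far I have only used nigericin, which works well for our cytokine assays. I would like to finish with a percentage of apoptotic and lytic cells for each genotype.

Accepted answer: Keep nigericin for biochemistry, but use ATP for these movies. That choice matters most. Nigericin can make cells lacking GSDMD look necrotic even though apoptotic caspases are active, possibly costing you enough apoptotic calls to flip the answer. The suspected reason is the ionophore's own osmotic action. With ATP, expect those cells to contract and fragment, often within minutes.

1. Plate both genotypes. Include an ATP control with NLRP3 deleted or inhibited, because early shape changes may not all come from the inflammasome.
2. Give 100 ng/mL LPS for three hours.
3. For the last two of those hours, include a fluorogenic caspase-3/7 (DEVD) substrate and 0.1 µg/mL propidium iodide (PI).
4. Capture starting images, add 5 mM ATP, and begin filming at once, with frames a few minutes apart. Let some wells go longer than two hours so you see secondary necrosis.
5. For every cell, compute lag = PI onset time − DEVD onset time. There is no established threshold, so treat the range of wild-type lags as simultaneous.
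6. Call a cell apoptotic if it shrinks, fragments and has a clearly positive lag, even if it eventually ruptures. Call it primary lytic if it swells with simultaneous signals. Report mismatches as ambiguous, and ignore temporary blebbing.
7. Plot positive counts as a fraction of a detergent-permeabilized well with the same genotype and seeding density. Deficient cells should show DEVD around an hour before PI with ATP, but only slightly before it with nigericin. Wild-type curves should rise together.

Don't replace the timing with an endpoint DEVD count, since pyroptosis also produces that signal. Be aware that the substrate may enter intact cells slowly. Strong caspase-3 and caspase-8 cleavage, or annexin V on PI-negative cells, gives better confirmation.

The evidence behind this advice is limited, and other groups report mixed results. Run the two activators side by side first, especially if you use less nigericin or another cell type.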